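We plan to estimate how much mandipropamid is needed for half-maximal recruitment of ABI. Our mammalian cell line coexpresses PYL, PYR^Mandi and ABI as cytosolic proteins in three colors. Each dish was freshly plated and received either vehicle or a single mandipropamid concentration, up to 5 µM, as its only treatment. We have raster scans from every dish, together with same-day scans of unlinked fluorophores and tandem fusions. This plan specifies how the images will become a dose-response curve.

Correlated fluctuations arise when two tagged proteins diffuse through the focus together, so their amplitude tracks complex formation. In this line, interpretation would be complicated by micromolar ABA-AM, the abscisic acid ester, which activates PYL and also weakly activates PYR^Mandi. These dishes received only mandipropamid, which does not detectably activate PYL even at 5 µM. We will therefore perform an ordinary single-receptor analysis across all doses.

We will retain cells whose three intensities are within threefold of one another. Diffusion fits will supply the PYR^Mandi and ABI autocorrelation amplitudes, Gi and Gj, and their cross-correlation amplitude, Gij. Cross-correlations too noisy for meaningful convergence will be scored as zero.

For each cell, we will compute R = max(Gij/Gi, Gij/Gj) and convert it to efficiency, E = (R − R_unlinked)/(R_tandem − R_unlinked). We will average E by dose within each experiment and fit a saturating curve. Provided that it reaches a plateau, we will report the half-maximal concentration with its confidence interval. No correction for ligand-induced PYL binding is needed.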